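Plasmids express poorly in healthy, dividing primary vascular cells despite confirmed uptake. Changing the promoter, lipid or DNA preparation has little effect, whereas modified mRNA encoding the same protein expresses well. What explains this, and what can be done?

The likeliest explanation is a barrier specific to DNA: the cells' antiviral defences suppress plasmid expression, and little plasmid may reach the nucleus. Modified mRNA needs only to reach the cytoplasm and largely escapes innate sensing. Its success shows that the cells can make the protein, while your other changes argue against the promoter or preparation.

Innate sensing is the first suspect to test. Primary vascular cells detect foreign DNA through cGAS and STING, which activate TBK1 and IKKε, and the resulting interferon response can reduce expression even in cultures that look healthy. Poor nuclear delivery may contribute, because uptake measurements include DNA trapped in endosomes, and division only partly helps the rest get in. Incoming plasmid can also be silenced in the nucleus.

Inhibiting these kinases temporarily can raise expression severalfold. For endothelial cells, use 2.5 µg DNA per million cells, about 100 ng per well of a 24-well plate, and add 5 µM MRT67307 just before the complexes. Rinse at four hours and replenish the inhibitor, since brief exposure is not enough. Wash it out at 24 hours and assay at 48. For smooth muscle cells, use 100 to 200 ng overnight with 2 to 5 µM MRT67307 or BX795. The gain may vary with cell type and donor, so titrate against a vehicle control, checking viability and the fraction of positive cells.

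To check the cause, measure IFNB1 and IFIT1 or CXCL10 transcripts about 6 and 24 hours after plasmid with and without inhibitor, lipid alone and mRNA. Induction alone shows only that DNA was detected, whereas improved expression with the inhibitor suggests that sensing is limiting. If the response is blocked but expression stays low, try nucleofection with 1 to 2 µg per half million cells. A large gain points to delivery. If neither helps, silencing becomes more likely, and a minicircle lacking the bacterial backbone is worth trying.

The mRNA remains a good choice if a few days of expression is enough. Start with 250 to 500 ng per well of a 24-well plate, assay at 12 to 24 hours, and repeat the dose every day or two if needed. Choose lentivirus for sustained expression, or adenovirus for strong transient expression. If you use the inhibitor, verify recovery before studying inflammation, autophagy or metabolism. Include an identically treated reporter control in functional experiments, because delivery itself can activate vascular cells.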